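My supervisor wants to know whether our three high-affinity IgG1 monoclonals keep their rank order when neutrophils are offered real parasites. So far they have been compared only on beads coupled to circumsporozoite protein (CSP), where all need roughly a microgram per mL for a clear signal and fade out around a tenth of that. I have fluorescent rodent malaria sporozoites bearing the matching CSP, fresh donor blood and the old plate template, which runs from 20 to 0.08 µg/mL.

The template is the first thing I need to replace. Even its lowest dose is more than ten times a level at which potent anti-CSP antibodies can give strong live-sporozoite uptake. I could get three flat, overlapping lines, with direct killing muddying the upper wells.

I will start each antibody at 125 ng/mL and make five successive fivefold dilutions, ending at 0.04 ng/mL. This puts 5 and 1 ng/mL in the middle. Each well will hold 10,000 sporozoites in the same volume. After 25 minutes of opsonization at 37°C, I will centrifuge them with an equal number of neutrophils and incubate for 25 more. I will use salivary gland parasites throughout, since midgut ones may be taken up more easily.

I am extrapolating from sparse evidence, so I want antibody-free wells, anti-human IgG staining to confirm coating, and a viability check at the top. If the curves miss their midpoints, I will move the range before ranking anything. The bead winner may well hold, although close placings could change.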